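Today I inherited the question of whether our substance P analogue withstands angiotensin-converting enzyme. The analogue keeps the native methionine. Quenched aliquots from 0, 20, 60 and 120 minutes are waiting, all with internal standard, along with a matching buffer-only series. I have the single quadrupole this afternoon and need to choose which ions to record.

That methionine could oxidize, moving close to half my peptide off the parent mass by 120 minutes without any cutting. I'll scan the first and last aliquots, then record the parent plus whichever +16 and +32 Da forms appear. For each aliquot, I'll integrate them at their respective retention times, add the areas, divide by the internal standard, and express that relative to time zero. This gives me the uncleaved fraction. The buffer-only series can't serve as a correction, since the enzyme stock might itself promote oxidation. That possibility is poorly characterized, so I'll measure it directly.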